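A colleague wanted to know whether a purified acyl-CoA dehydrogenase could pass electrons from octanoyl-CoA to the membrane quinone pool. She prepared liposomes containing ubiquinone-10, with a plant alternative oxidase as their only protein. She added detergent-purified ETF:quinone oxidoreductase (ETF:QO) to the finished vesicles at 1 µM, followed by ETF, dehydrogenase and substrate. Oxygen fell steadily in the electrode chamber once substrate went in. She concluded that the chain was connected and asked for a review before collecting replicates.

Oxygen uptake reports electron transfer, and it can continue whether or not a membrane holds a proton gradient. That matters when vesicles containing bo3 oxidase and ATP synthase are meant to make ATP. Adding ETF:QO to them afterwards, at around 0.5 µM or more, can impair ATP synthesis while respiration carries on, probably by making them leak protons. For that purpose, ETF:QO has to be incorporated before detergent removal.

Her vesicles, however, were made with alternative oxidase alone. This enzyme oxidizes quinol without pumping protons, and her question concerns only the passage of electrons. There is no gradient for a leak to spoil. Direct addition is appropriate, and she should collect her replicates the same way.

1. Calibrate the electrode at the assay temperature, using air-saturated buffer and a zero-oxygen standard.
2. Add the same amount of vesicles to each run, followed by 1 µM ETF:QO. The enzyme binds the membranes spontaneously.
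3. Add ETF and dehydrogenase at her existing concentrations, and record a stable baseline.
4. Start the reaction with octanoyl-CoA and measure the initial linear slope. Subtract the baseline slope to obtain the substrate-dependent rate.
5. Omit ETF, ETF:QO and dehydrogenase in turn, and also run liposomes lacking the oxidase. Flavoproteins can react directly with oxygen, so these controls establish how much uptake requires the complete chain.
6. Repeat with independent vesicle preparations, and report the corrected rates with their spread.

Provided the uptake depends on each component, her reading stands: electrons from octanoyl-CoA reach the quinone pool and then oxygen. She has no reason to rebuild the vesicles or lower the ETF:QO concentration.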